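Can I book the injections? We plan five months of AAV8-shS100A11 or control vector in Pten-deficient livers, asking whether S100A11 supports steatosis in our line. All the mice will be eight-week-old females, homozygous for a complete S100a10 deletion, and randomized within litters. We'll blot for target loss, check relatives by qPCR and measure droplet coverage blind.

Months of silencing with relatives checked only as RNA gives me pause, because a second protein can decline unnoticed and contribute to the phenotype. With S100A11 knockdown in liver, that can happen to S100A10. Labs disagree about which way its loss moves fat, so anyone whose mice express it should blot it and, if it falls, silence it separately.

But that bias requires S100A10 to be present in controls and reduced by treatment. Our animals have no gene for it. Both arms start and finish with none, so its depletion can't explain a difference between them, and an S100A10 blot or knockdown arm would add nothing. I'll book the injections as planned and report the result for this background.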